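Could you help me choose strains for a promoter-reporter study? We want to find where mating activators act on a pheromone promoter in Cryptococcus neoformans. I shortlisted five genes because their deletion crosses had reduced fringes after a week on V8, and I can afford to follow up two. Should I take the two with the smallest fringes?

First confirm that they are activators. Deleting a repressor can trigger filaments by about 8 hours yet leave less fringe later, so your shortlist could contain both kinds.

Dilute all five crosses and wild type to the same low density, and spread them thinly on V8-coated slides. Examine the sparse middle at roughly 8, 18 and 44 hours. Choose mutants that begin late and have fewer filaments per microcolony there. Early, abundant filaments suggest a lost repressor.

Not every lab finds this pattern, so check that overexpressing your picks increases filamentation.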